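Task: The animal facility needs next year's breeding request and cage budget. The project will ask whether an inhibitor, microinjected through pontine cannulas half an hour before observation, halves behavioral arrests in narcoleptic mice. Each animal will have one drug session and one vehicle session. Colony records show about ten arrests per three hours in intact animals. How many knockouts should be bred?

Request a pilot cohort first, because the budget depends on the count after vehicle infusion. Implantation plus infusion, unlike intraperitoneal saline, can leave only about 5% of arrests, here 0.5 per session. Detecting a halving with 80% power at two-sided 5% takes roughly 49/m mice, where m is each animal's expected vehicle count. Colony records therefore suggest five mice when you may need about a hundred. That estimate is weakly supported, so measure your vehicle rate, see whether habituation or longer recovery raises it, and breed for the rate you achieve.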